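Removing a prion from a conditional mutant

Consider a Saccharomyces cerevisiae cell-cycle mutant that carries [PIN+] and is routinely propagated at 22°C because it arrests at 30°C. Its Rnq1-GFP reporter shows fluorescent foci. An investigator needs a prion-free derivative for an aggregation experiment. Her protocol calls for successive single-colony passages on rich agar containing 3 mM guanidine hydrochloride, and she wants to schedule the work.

A tolerated guanidine dose is specific to the incubation temperature. Yeast that scarcely notices 3 mM at 30°C may grow slowly or form no colonies at 22°C. Wild type suffers too, so failure does not show that a mutant depends on Hsp104. Nor can passages be timed by the calendar, because arrested cells do not dilute their prions.

The schedule should therefore begin with a titration at the warmest permissive temperature. Serial dilutions of mutant and wild type are spotted on 0, 0.5, 1, 2 and 3 mM, since dilution exposes inhibition that streaking conceals. A wild-type set at 30°C controls for the medium. Colonies are compared at equal ages and inspected again later.

The highest concentration consistently yielding individual colonies is used for passage. Curing is then verified on drug-free medium, here by scoring loss of foci against untreated cells.

Only a few laboratory strains have been examined, and a useful dose at 22°C is not guaranteed. Where none exists, transient dominant-negative Hsp104 provides a genetic cure.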